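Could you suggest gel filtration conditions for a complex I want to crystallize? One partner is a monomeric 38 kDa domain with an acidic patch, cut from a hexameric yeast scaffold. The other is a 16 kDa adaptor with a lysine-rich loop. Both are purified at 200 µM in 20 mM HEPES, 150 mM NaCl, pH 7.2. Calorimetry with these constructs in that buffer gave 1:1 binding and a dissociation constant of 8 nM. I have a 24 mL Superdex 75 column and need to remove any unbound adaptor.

Run the column in your present buffer, with 150 mM NaCl.

An acidic patch, a basic loop and a domain removed from its assembly are reasons to think about salt. When individual contacts are weak and depend on charge, salt screens the attraction while the column dilutes and separates the partners. Such pairs may need as little as 5 mM NaCl to stay together. Your calorimetry, however, shows nanomolar binding between these very constructs at 150 mM, without help from the hexamer. Removing salt would only invite adsorption to the resin and nonspecific association.

1. Equilibrate the column with two column volumes of filtered, degassed 20 mM HEPES, 150 mM NaCl, pH 7.2.

2. Run each protein alone, using the volume and concentration planned for the mixture, to establish where it elutes.

3. Combine 100 µL of scaffold domain with 200 µL of adaptor. This gives about 67 µM domain and a twofold excess of the smaller protein, which is the easier one to separate from the complex. Even after tenfold dilution, the complex will be hundreds of times above its dissociation constant.

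4. Incubate for five minutes on ice, check for precipitation, and centrifuge before loading.

5. Inject the supernatant, run at about 0.5 mL per minute within the column's pressure limit, and collect 0.3 mL fractions.

6. Analyze the fractions by SDS-PAGE alongside those from the separate runs. Look for both proteins eluting together somewhat ahead of the domain alone, followed by surplus adaptor. The adaptor's move into earlier fractions will be the clearest evidence, since the difference between 38 and 54 kDa gives only a modest peak shift.

7. Pool the fractions with a constant ratio of the two bands and concentrate them. Reinject a small portion to check that it remains a single peak, then set up your crystallization screens.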